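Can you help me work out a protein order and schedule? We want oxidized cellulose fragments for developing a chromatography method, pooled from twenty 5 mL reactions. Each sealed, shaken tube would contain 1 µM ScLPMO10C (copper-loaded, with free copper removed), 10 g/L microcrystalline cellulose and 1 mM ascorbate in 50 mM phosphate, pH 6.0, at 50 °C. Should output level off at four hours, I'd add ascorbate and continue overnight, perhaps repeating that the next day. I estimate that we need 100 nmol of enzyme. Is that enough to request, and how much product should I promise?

Your order needs to cover 200 nmol, because the overnight stage requires enzyme in place of the ascorbate feed. ScLPMO10C in this mixture stops producing when working enzyme is gone, with usable reductant and cellulose left over. An ascorbate feed won't restart it, so your schedule would deliver roughly the four-hour amount a day later. Fresh enzyme does restart it, and gives more without extra ascorbate than with it.

Plan the batch this way.

1. Allocate 100 nmol to start the twenty tubes, at 5 nmol each, with the initial 1 mM ascorbate.
2. Allocate another 100 nmol for hour four. Add 5 nmol straight into each suspension, with no further ascorbate.
3. Reseal and shake for 20 hours at 50 °C, making 24 hours in all.
4. Filter, pool and quantify the soluble oxidized products chromatographically.

Base your promise on that measurement, since the second dose won't necessarily produce as much as the first.

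I can't tell you that another restart the next day will pay off, so keep it out of the delivery estimate. To find out for later batches, hold two tubes back from filtration.

1. Sample them twice, about two hours apart, to verify a new plateau.
2. Combine them, mix well and dispense eight 1 mL portions.
3. Treat duplicates with buffer, 1 µM enzyme, 1 mM ascorbate, or both reagents, equalizing the volumes. This takes 4 nmol of enzyme.
4. Incubate about 20 hours, filter, and calculate each increase over the buffer pair.

Budget for just one reagent if it renews production and equals or beats the mixture. Budget for both if the mixture comes out ahead. If none helps, inspect the substrate, oxygen supply, pH, temperature and protein stock.

For now, request about 220 nmol to cover both doses, the small test and handling losses, and book the shaker for two full days.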